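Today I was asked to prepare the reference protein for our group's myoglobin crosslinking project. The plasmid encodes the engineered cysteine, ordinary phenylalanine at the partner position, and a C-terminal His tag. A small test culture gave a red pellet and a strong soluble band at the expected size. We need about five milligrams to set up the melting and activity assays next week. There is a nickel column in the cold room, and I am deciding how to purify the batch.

I can use the nickel column. I would start tag-free and use ion exchange if the partner residue were chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, because tagged, nickel-purified proteins with those residues can oligomerize even at good staple sites. This reference has plain phenylalanine there, so it has no electrophile to join chains and no staple to close at pH 8.5. Recloning would gain me nothing for setting up assays. I will bind the cleared lysate, wash, elute with imidazole, exchange into neutral phosphate, and check purity and heme content as usual.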